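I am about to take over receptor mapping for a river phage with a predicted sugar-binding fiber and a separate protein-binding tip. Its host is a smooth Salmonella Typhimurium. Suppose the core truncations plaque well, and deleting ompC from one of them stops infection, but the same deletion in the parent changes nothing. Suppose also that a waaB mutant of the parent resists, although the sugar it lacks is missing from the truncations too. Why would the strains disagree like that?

OmpC would matter only in a strain that has lost O-antigen, and that is the detail to follow. A core truncation sheds O-antigen, whereas a waaB mutant should keep it and lose just the branch galactose, Gal II.

The same pattern is understood for Gifsy-1 on Typhimurium. O-antigen blocks its tip from reaching proteins, so it depends on its fiber binding Gal II. Truncation clears the way to OmpC and makes the sugar unnecessary. That is my leading explanation for the river phage, but I still have to test it.

First I will silver-stain the waaB mutant's lipopolysaccharide and complement the deletion. Then I will delete O-antigen synthesis genes to get a complete-core rough control, and test ompC loss there too. Comparing adsorption on that control and the truncations may expose a core contribution that the plaques conceal.

If the waaB mutant retains O-antigen and complementation restores infection, I will record Gal II as required in wild type and carry out the remaining mapping in smooth cells.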